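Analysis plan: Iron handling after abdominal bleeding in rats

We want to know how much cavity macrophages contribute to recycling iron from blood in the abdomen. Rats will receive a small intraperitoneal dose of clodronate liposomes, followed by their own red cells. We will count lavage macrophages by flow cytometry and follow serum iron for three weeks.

In mice, even 0.0625 mg removes most Kupffer cells within a day. Rats might lose these iron-recycling cells too, which lavage would miss. We will first count total and TIM4-positive macrophages in liver, omentum and lavage at 24 hours, using four treated and four PBS rats. We will repeat the staining at three weeks, retaining TIM4-negative Kupffer cells. Such cells refill the mouse liver and, whatever their source, make totals misleading. If depletion extends beyond the cavity, we will report a multi-tissue effect and require independent evidence before crediting cavity macrophages.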